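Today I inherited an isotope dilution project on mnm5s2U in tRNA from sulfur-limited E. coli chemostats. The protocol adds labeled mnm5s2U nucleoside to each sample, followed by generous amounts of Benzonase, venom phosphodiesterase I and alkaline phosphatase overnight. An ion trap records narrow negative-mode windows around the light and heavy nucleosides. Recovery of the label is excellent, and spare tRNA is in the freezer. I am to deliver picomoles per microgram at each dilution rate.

The label goes in as free nucleoside, so it cannot track what happens as the native residue is cut from RNA. These enzymes can release some mnm5s2U as an unidentified product 154 Da heavier, apparently while cleaving a resistant dinucleotide. My light-to-heavy ratio could therefore be low despite excellent recovery and hardly any remaining dinucleotide.

Our windows would miss that product, so I need new full scans. I will look throughout the run for m/z 456.1 ±0.2, alongside the nucleoside at 302.1 and dinucleotide at 608.1. I will believe a peak only with fitting isotopes, modified-base fragments and a clean enzyme-only blank.

My total must add all three areas, each divided by its own response factor. The label calibrates just one, so assuming equal responses would be semiquantitative. I will vary enzyme amount and duration to test that sum, and digest a quantified modified oligonucleotide if available.

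With only qualitative evidence from one laboratory, I cannot assume a correction. Negligible extra forms would let the protocol stand. Substantial uncalibrated ones would make my numbers lower bounds.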